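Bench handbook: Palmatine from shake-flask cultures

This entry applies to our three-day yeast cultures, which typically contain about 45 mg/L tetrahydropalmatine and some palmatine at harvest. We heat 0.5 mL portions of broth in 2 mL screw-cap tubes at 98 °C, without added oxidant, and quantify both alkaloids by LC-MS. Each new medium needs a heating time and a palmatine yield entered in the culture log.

1. Measure starting substrate (S0) and palmatine (P0), because existing product would inflate the yield.

2. Heat replicates for 4, 12, 24, 36 and 48 hours, even after substrate disappears. Palmatine can rise about fourfold between 4 and 36 hours, probably from slowly oxidizing intermediates.

3. Stop when palmatine (P) agrees within replicate error across samples many hours apart. Until then, missing material may still become product.

4. Log that time and (P − P0)/S0 in molar units. Never borrow a yield, since broths range from roughly a third to 80%.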